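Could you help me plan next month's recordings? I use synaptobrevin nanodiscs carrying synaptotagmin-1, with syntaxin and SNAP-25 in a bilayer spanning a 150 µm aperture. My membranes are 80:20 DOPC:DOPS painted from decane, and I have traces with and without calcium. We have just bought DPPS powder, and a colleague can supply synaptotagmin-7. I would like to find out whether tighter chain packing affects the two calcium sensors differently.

Apply the lipids from water and bring in decane only at the end. DPPS is too insoluble in decane for reliable painting, and staying with DOPS would leave your packing question untested.

Suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL water. For each cup, blend 5 µL with 1 µL t-SNARE liposomes (about 400 µM lipid, 400 nM protein). Cover the aperture with the drop and vacuum-dry it horizontally for 60 minutes.

Mount straight away and fill the interior with 25 mM HEPES, 10 mM KCl, pH 7.4. Press the top firmly to unblock the aperture. Add 25 mM HEPES, 100 mM KCl outside, reseal by brushing on plain decane, and replace the outside buffer. Add nanodiscs once capacitance shows thinning and the current is quiet.

Make fresh DOPS controls identically. At 0.5 mM free calcium, expect synaptotagmin-1 to stabilize pores only in DOPS, whereas synaptotagmin-7 should lengthen openings roughly tenfold in DPPS. That pattern supports DPPS incorporation, although it does not measure the amount.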